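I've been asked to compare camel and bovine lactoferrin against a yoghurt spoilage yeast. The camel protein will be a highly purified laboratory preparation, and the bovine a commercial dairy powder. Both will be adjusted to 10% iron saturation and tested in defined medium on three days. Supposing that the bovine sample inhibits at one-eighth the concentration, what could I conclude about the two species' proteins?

Most people would ask about unequal iron loading, but we are matching that. My difficulty is that species and processing change together. Each production route leaves its own minor constituents, whose effects get assigned to the main one. Empty plasmid DNA can slow mouse tumours, for example, and its sequence gets blamed, although detergent extraction largely removes the activity, probably by removing a contaminant.

I could similarly credit the bovine sequence with the work of fragments in the powder. Even among bovine products, equal free iron-binding capacity leaves room for a large gap: intact protein can be about 16-fold weaker, and stay so at lower saturation, probably because it lacks potent fragments. Whether camel protein behaves that way is only a suspicion, but my eightfold result could arise without any species difference. Showing that activity survives dialysis and vanishes with iron wouldn't help, because fragment-rich powder does exactly that.

I could conclude only that these preparations differ. To go further, I'll add intact bovine lactoferrin and check all three for fragments by SDS-PAGE at 2 and 100 μg per lane. I'll test each untreated, depleted and loaded, up to 1,024 μg/ml. A real species difference should persist between the two intact, depleted samples.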